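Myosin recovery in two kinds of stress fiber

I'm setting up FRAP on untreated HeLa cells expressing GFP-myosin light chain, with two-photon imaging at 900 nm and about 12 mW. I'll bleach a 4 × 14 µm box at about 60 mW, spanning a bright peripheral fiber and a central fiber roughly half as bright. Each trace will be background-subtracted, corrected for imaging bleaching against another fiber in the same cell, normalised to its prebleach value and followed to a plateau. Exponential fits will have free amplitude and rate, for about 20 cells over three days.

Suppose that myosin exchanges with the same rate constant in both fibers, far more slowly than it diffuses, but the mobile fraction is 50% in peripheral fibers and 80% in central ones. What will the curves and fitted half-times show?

Because diffusion is much faster than exchange, bleached free myosin leaves the box quickly, and recovery in each fiber is set by the turnover of bound molecules. Each trace then rises from its postbleach value by the mobile fraction times the bleached depth, multiplied by 1 − exp(−kt). Normalising to prebleach intensity removes the twofold brightness difference, and your free amplitude keeps the plateau separate from the rate.

One thing I would consider is diffuse GFP-light chain overlying the fibers. It recovers almost immediately and makes up more of the signal in the dimmer central fiber, so it could make that fiber look faster. It would need to be a sizeable unresolved part of the fitted rise to matter. With two-photon sectioning, local background subtraction and such well-separated timescales, it should mostly be removed or appear as an initial offset.

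The other is loss of fluorescent myosin from the exchangeable pool, through either the bleach or subsequent imaging. Your box covers only a small part of a spread HeLa cell, both fibers draw on the same pool, and the reference fiber corrects most of the shared loss. Any remainder might shift the plateaus slightly, but it is unlikely to obscure a 30-point difference or create a substantial difference in rate.

You should see two curves with the same time course but different plateaus. The peripheral fiber will regain 50% of its bleached signal and the central fiber 80%. For example, bleaching both to 0.2 of prebleach would give plateaus of about 0.60 and 0.84. The central curve will initially rise 1.6 times as steeply at equal bleach depth, but each reaches halfway to its own plateau at the same moment. The fitted half-times should therefore agree within noise, at ln 2 divided by k, with somewhat noisier traces from the dimmer fibers.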